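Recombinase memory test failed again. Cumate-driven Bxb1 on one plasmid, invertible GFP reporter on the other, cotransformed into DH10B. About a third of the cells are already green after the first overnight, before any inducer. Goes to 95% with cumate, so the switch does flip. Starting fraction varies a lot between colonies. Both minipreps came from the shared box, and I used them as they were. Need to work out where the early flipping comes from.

My best bet is leaky Bxb1 expression, especially just after cotransformation, when the promoter is open until CymR builds up. Flipping is effectively irreversible, so even a brief burst gets recorded, and differences in timing would explain the spread between colonies. Continued leak during growth would add to it.

The next suspect is the shared DNA. The reporter prep could contain flipped molecules or some recombinase plasmid, or the Bxb1 plasmid could have a damaged repressor or operator. Preflipped reporter should mostly give colonies that are wholly green or wholly dark, so it fits mixed colonies less well.

The quickest test is to transform the reporter alone alongside a repeat cotransformation, both without cumate, and measure about six colonies each. Green cells with the reporter alone implicate that prep, and I'll clean it up from a dark, verified colony. If they appear only with both plasmids, Bxb1 is flipping it in the cells. I'll also send both preps for whole-plasmid sequencing and run PCR specific for the flipped junction on the reporter tube, which can catch a minority that a consensus sequence hides. An induced culture will be my positive control.

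For the next attempt, I'll transform the Bxb1 plasmid first, assuming it carries cymR, make those cells competent, and then add verified reporter. If cymR is elsewhere, it needs to be established first. I'll then follow several colonies through two or three uninduced passages. A low, steady green fraction means the startup burst was the problem, while a rising one means ongoing leak.

For ongoing leak, I'll weaken the Bxb1 ribosome binding site or use a GTG start codon, then add an ssrA degradation tag if needed. I'll also check the cymR sequence for S110G and A171V, which mark the evolved CymR^AM and can weaken the off state. If they're there, I'll try restoring Ser110 and Ala171, keeping the promoter and the rest of the cassette, though the gain may depend on my backbone. Screening several variants together makes sense, since too little Bxb1 will spoil induced switching. The fallback is a single-copy Bxb1 cassette with more CymR.

Once I have a dark clone that still switches fully, I'll freeze it immediately and include an uninduced control in every run.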